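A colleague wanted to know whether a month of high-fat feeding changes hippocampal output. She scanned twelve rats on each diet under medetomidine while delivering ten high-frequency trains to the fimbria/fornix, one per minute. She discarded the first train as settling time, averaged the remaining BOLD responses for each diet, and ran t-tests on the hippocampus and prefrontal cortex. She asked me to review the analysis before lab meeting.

The discarded train identifies each rat's response state. In roughly half of such sessions, hippocampal signal stays high afterward, probably through afterdischarges. Even late responses then differ, so an uneven mixture could masquerade as a diet effect.

With diets concealed, she should label each first hippocampal response prolonged or brief, average trains five to ten per rat, and compare diets within each label. She should also report class counts and the pooled comparison, because diet might influence the state. This marker rests on limited evidence and deserves electrophysiological confirmation.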